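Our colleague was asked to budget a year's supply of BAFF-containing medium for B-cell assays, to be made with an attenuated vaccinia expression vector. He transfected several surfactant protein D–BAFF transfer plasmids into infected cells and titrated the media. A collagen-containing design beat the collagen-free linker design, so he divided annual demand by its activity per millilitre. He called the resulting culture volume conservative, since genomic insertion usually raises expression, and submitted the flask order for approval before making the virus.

The division is right, but its denominator has not been measured. Collagen-containing fusions on this scaffold can be an exception to the usual gain on insertion. They may perform well from plasmids and then yield little from a recombinant, falling behind a collagen-free design in the very same cells. Both his volume and his construct could therefore be wrong. Whether BAFF behaves this way is untested, and no standard safety margin can be justified.

He should hold the order and construct both viruses now. With sequenced, titred stocks, he should run matched infections of the production cells, using the same multiplicity and collection time. Each medium should be titrated to one signal below saturation, with the saved transfection media on the same plate. A reducing blot for a shared epitope will show whether any shortfall reflects missing protein.

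He can then take the consistently more active recombinant, confirm that it grows like the empty vector, and recalculate: annual volume equals required activity units divided by that recombinant's measured units per millilitre.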